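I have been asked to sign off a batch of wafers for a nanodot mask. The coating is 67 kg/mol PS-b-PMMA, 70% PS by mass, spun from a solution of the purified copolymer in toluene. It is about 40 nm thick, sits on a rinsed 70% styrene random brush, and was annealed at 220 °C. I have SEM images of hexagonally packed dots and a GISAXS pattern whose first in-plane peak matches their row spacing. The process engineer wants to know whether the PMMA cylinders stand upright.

Before I lean on the brush composition, I should check that the usual rule covers this coating. It can fail when a large share of the film, around half, is homopolymer of about 1 kg/mol. Those small chains probably gather at the substrate and change which arrangement is cheapest there, so cylinders can lie down on this very brush.

These wafers were coated from purified copolymer and solvent, and loose brush chains were rinsed away. There is no pool of short homopolymer to shift the balance. The neat copolymer rule applies, and about 70% styrene is the right choice for vertical PMMA cylinders.

I will read the data in the normal way. I take the first in-plane peak as q*, calculate the row spacing as d = 2π/q*, and multiply by 2/√3 for the distance between cylinder centers. The composition, dot pattern and scattering all agree, so I have no reason to reassign the peak.

I will report upright cylinders and release the batch for its routine PMMA removal and inspection.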